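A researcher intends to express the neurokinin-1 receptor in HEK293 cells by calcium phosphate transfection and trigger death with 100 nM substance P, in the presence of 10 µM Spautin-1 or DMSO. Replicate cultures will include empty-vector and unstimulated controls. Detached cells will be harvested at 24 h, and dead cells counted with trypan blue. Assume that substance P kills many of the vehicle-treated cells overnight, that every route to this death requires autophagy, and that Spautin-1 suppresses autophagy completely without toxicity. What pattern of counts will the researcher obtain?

I'll follow a receptor-bearing cell through the experiment. It has taken up calcium phosphate precipitate, which causes some stress, but its empty-vector and unstimulated counterparts have had the same treatment. When substance P arrives, calcium rises within seconds, and over minutes the cell contracts and begins internalising its receptors. In DMSO, it then enters the autophagy-dependent death programme, and overnight many such cells round up, detach and lose membrane integrity.

With Spautin-1, the cell receives the same early signal, but under the stated assumptions every route from there to death is closed. The drug does no harm of its own, so the cell should still be alive at 24 hours.

I wonder whether that rescued cell could nevertheless end up in the harvest. HEK293 cells adhere loosely, and receptor-driven contraction needn't depend on autophagy, so some may float. However, a living floater still excludes trypan blue. To erase the rescue, most protected cells would have to detach and then die from detachment or handling. That is unlikely for HEK293 cells, which tolerate suspension well, provided they are counted promptly after staining.

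I also consider the dead cell that stays attached and is missed. This would lower the absolute count, but dead HEK293 cells generally come away readily. Spautin-1 would have to hold corpses on the dish to create a false rescue, and here it prevents their death in the first place.

I expect many blue cells from receptor-transfected cultures given substance P and DMSO, and far fewer, near the unstimulated background, with Spautin-1. Empty-vector and unstimulated cultures should remain low with either treatment. The comparison should use dead cells per culture, because the percentage blue among floaters can be high even when very few cells have died.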